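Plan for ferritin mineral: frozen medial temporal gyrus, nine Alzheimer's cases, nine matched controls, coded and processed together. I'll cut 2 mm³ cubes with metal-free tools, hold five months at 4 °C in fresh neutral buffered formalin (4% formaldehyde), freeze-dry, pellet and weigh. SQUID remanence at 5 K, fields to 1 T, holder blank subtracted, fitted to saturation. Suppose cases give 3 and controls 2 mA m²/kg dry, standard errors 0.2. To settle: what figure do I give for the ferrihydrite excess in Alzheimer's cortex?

I'd report about 50% more ferrihydrite per dry mass in this gyrus, a ratio of 1.5 with a standard error of 0.18. The 95% interval for the excess is roughly 15–95%.

At 5 K, ferritin cores are magnetically blocked and dominate the remanence, with trace magnetite adding little. For comparable cores, saturation remanence scales with the amount of mineral, so the conversion factor cancels in 3/2. The difference of 1 ± 0.28 mA m²/kg is about 3.5 standard errors.

Could five months in formalin leach or alter enough mineral to move that figure? Ferrihydrite dissolves through acid, reduction or chelation, so years in warm, acidified fixative would concern me. In fresh, cold, neutral buffer it is barely soluble and remains inside a cross-linked protein shell. Both groups also get identical treatment, so any shared fractional loss leaves the ratio unchanged. To create this gap, controls would have to lose a third of their signal while cases lost none, which is implausible here. The 50% needs no fixation correction.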